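A mass spectrometrist would naturally assume that a sugar left on a protein keeps its effect when other sugars are trimmed away. Yet in one antitrypsin variant, a fucose stops favouring binding to elastase once the sugar chain's tips are removed, probably because it acts by repositioning them.

The behaviour of a part can thus depend on material discarded for convenience, leaving the simplified preparation to understate it.

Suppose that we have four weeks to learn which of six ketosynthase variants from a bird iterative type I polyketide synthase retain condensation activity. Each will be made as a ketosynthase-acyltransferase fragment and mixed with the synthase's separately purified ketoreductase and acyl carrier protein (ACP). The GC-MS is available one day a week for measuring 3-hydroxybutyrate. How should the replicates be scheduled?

Every replicate assumes that a domain still functions without its surroundings. Like the fucose, the ACP remains present, while something it may depend on, here its attachment to the synthase, is gone. The mechanism is unproven, but an excised ACP can be loaded normally and give no detectable product with its own active ketosynthase. The month could yield nothing but reproducible blanks, wild type included.

The sugar problem calls for an untrimmed sample. The synthase offers a shortcut that the analogy would not predict: naturally free-standing *E. coli* holo-ACP can work where altered boundaries and conditions fail.

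Spend the first week comparing both carriers at 100 µM holo-protein with 5 µM wild-type fragment, verifying carrier loading and ketosynthase priming. If either gives cerulenin-sensitive product, use it to test one independent preparation of every variant, alongside wild type, in each remaining week. Score product formation without inferring native rates. If neither works, postpone the replicates, suspect the ketosynthase fragment too, and try the intact enzyme.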